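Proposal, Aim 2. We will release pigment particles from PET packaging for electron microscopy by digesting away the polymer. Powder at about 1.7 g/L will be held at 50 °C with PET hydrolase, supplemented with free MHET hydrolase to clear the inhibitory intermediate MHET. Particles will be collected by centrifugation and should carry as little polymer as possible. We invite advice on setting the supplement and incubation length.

Review. The supplement addresses an obstacle that is absent when the reaction starts. Such additions can be a net burden until the obstacle would have arisen, because any side effect gets a head start. Here a short incubation with helper could leave more PET on the pigment than hydrolase alone, while an MHET-free supernatant suggests success.

Even low doses of free MHET hydrolase can reduce conversion at 24 hours, with a moderate dose proving best only around 48. As other laboratories' findings conflict, the aim should include a pilot. Keep PET hydrolase fixed, compare helper ratios of 0, 1:6, 1:3, 1:2 and 1:1 by moles, and sample every 12 hours for at least 48. Judge polymer removal by total soluble aromatic products, and include helper only at a dose that beats the helper-free control at the chosen collection time.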